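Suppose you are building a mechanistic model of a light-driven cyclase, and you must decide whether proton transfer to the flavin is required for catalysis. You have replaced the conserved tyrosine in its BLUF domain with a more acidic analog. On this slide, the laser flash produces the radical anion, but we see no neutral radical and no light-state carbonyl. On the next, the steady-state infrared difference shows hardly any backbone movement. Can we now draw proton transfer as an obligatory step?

That argument needs an inactive enzyme, and you haven't shown that you have one. A yield too small to see per flash can fill a long-lived state under a lamp. Meanwhile, molecules already active in darkness vanish from a difference spectrum. Catalytic efficiency could even be near normal, although we have too little evidence to say how often that happens. So leave the light on and look for a small red shift in the flavin's visible band. Then, whatever you see, measure light and dark turnover against wild type across ATP concentrations before drawing your arrow.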